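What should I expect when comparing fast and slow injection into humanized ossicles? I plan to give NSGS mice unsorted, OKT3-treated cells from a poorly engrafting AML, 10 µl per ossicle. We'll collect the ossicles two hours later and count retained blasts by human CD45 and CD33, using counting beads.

Best answer: The usual worry, counting the ossicle's own human stroma, doesn't apply because stroma lacks CD45.

Your plan does put antibody-coated passengers somewhere sheltered. If their removal depends on the host, they may survive there and multiply. That is probably why OKT3-treated T cells in weak AML samples can cause graft-versus-host disease after local injection, before leukemia establishes. Labs report mixed results, so anyone growing such grafts for months should check blood CD3, and inject intravenously if OKT3 is their only control, since ossicles are colonized about as well that way.

But that damage takes weeks, and you finish in two hours. Your T cells may well survive, yet they have no time to expand, and they fall outside your CD33 gate. Expect counts to reflect delivery and leakage, with slow injection possibly retaining more. Inject directly as planned, keep the volume and cell dose equal, and compare blasts recovered per ossicle.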